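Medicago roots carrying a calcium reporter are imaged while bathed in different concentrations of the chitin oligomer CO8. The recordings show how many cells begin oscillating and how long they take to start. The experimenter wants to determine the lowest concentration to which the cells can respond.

**Why can the observed threshold be too high?**

Chitinases from the root can halve the CO8 within 10 minutes, and pieces shorter than four residues trigger no oscillations.

**What should the experimenter change?**

Roots should receive 1 mM acetazolamide for 30 minutes, then CO8 with the inhibitor still at 1 mM, because enzyme release continues during imaging. Controls should include inhibitor alone and CO8 with matched solvent.

**What should happen?**

Oscillations should begin sooner and at lower doses. The threshold remains apparent because cleavage is only slowed.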